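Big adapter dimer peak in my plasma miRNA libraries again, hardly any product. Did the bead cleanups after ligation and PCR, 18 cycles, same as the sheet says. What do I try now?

I'd dilute the adapters and add a gel size selection. Plasma has so little miRNA that standard adapter amounts are in huge excess, and standard bead cleanups struggle to separate dimer from a product only about 22 bp longer.

1. Rescue the current libraries if there's a visible product peak. Run them on 6% native PAGE and cut out the product, typically 140 to 150 bp against dimer at 120 to 130 bp. Check your kit's sizes, since UMIs and longer indexes shift both. Pooling indexed libraries first makes the band easier to see. Soak overnight and precipitate with glycogen.

2. Titrate the adapters on the next prep. Try both at 1:4 and 1:10 on the same RNA, diluting the RT primer to match if the kit calls for it. Keep any step that blocks or removes leftover 3′ adapter before the 5′ ligation, because that leftover is what forms dimer. If there's no removal step, try beads at a final 7.5% PEG and about 51% isopropanol, where ligated miRNA of around 40 nt mostly binds and a 20-nt adapter mostly doesn't. A few points less can lose much of the product, and RNA or PEG in the ligation buffer may shift the cutoff, so calibrate on a control ligation first.

3. Run a water blank and a positive control alongside, such as a synthetic miRNA pool or 10 ng of good total RNA. If the control works and plasma resembles the blank, the problem is input or inhibition. If the control fails too, replace the ligases and adapters, mix the viscous PEG reactions thoroughly, and check which fraction you keep at each bead step.

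4. If only plasma fails, confirm that your extraction retains small RNA. Start with at least 200 µL, elute in a small volume, and use glycogen rather than carrier RNA, which can enter the library. Avoid heparin plasma, which inhibits the enzymes. A qPCR for miR-16 and a spike-in, neat and diluted, helps distinguish low recovery from inhibition.

5. Stay at 18 cycles for now. That's reasonable for plasma, and extra cycles amplify dimer at least as well as product.

If dimer still dominates, move to a kit designed to suppress it at low input, such as QIAseq miRNA or NEXTFLEX Small RNA. Use one kit for the whole study, because their ligation biases differ.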